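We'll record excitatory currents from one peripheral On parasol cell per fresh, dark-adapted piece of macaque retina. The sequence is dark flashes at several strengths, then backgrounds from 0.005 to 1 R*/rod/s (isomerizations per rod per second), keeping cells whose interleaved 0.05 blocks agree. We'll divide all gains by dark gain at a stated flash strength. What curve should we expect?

Rundown would be most people's concern, but your interleaved blocks screen for it. Dividing by a baseline also raises the question of what that baseline has been through. Days in low serum, for unknown reasons, can depress a cancer line's colony formation even after full serum returns. In parasol cells, dark gain measured after backgrounds can read high, pulling the normalized curve down.

Your dark measurement, though, precedes every background that the tissue sees, which is exactly when normalizing to darkness works. Go ahead.

Expect values above one, by an amount that depends on your flash strength, near 0.01 R*/rod/s, where dim light relieves the suppression of weak responses, followed by a decline. Fit G = Gmax/(1 + I/I0), with I the background and Gmax free. The background that halves gain, I0, should be around 0.08 R*/rod/s.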